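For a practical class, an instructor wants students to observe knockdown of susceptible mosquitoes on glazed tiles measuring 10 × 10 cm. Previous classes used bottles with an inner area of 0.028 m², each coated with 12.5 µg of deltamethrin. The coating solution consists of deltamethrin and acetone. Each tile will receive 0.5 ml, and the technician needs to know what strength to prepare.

Once the solvent evaporates, mosquitoes stand on a residue whose density is the applied mass divided by the area. Equal densities should have similar effects if both surfaces deliver the compound similarly.

That assumption breaks down for insecticides requiring the adjuvant MERO, including clothianidin, which can be tenfold to a couple of hundredfold weaker on tiles. Here the solution contains only a pyrethroid and acetone, so ordinary scaling applies.

The bottle's density is 0.0125 mg ÷ 0.028 m² = 0.446 mg/m². A tile's density is its coating concentration C multiplied by 0.5 ml and divided by 0.01 m², which gives 50C. Setting the two equal gives C = 0.446 ÷ 50 = 0.0089 mg/ml, or about 4.5 µg per tile.

The technician should prepare that strength, spread it evenly and let it dry. Since equivalence is approximate, a rehearsal with colony mosquitoes, an acetone-only tile and the usual bottle will confirm that knockdown fits within the lesson. The recipe suits a demonstration, although it is not a validated resistance test.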